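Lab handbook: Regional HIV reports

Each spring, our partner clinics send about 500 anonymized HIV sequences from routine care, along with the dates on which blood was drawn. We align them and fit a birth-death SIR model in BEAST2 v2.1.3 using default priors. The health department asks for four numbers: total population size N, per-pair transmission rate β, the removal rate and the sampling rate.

1. Take only removal and sampling rates directly from BEAST2, because even converged runs can overstate N about fivefold and understate β about tenfold.
2. Estimate N and β by approximate Bayesian computation, which handles this pair better, though the other rates worse. Simulate ten trees per proposal, score them against your dated tree with a normalized tree-shape kernel, and favour proposals with higher average similarity.
3. Compare N and β individually between methods, since errors partly cancel in βN.
4. Check both pipelines on realistic simulated alignments, because findings elsewhere are mixed.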